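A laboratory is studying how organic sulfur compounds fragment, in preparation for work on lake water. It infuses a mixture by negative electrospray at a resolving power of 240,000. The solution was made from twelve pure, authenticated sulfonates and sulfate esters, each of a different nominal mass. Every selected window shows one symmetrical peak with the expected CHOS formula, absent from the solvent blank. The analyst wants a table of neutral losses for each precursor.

The solution was made from authenticated compounds, so each precursor's composition is known independently of its measured mass. Ordinary subformula annotation is therefore appropriate.

In a natural extract, a CHOS formula is only a hypothesis, and the peak may include unresolved ions bearing phosphorus or halogens. Such samples call for a search for losses that contradict the formula before any are rejected. Here the ingredients are known, their masses are well separated, and the solvent contributes nothing at those positions. There is no unknown population to uncover.

Calibrate the spectra, then assign each product using its precursor's element counts as upper limits. Set the tolerance from the errors observed for the known ions. Subtract the product formula from the precursor formula, and list the loss with the product's relative intensity and the collision energy. Typical entries include SO₂ at 63.9619 Da and SO₃ at 79.9568 Da. Leave signals that fit no subformula out of the table, which can then serve as a reference for spectra acquired under similar conditions.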